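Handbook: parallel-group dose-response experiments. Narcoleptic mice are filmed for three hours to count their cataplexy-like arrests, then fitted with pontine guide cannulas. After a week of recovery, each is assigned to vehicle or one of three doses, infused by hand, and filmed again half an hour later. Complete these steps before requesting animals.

1. Assume the vehicle group will keep about 5% of its preoperative arrests, typically under one per session. Cannulation plus recent infusion can nearly abolish them.
2. Do not borrow intraperitoneal saline counts, because those stay near baseline.
3. Plan to detect only large increases. Suppressive doses will all look alike beside controls near zero, so studying them requires raising the vehicle rate first.
4. Record pilot mice before surgery, after recovery and after vehicle, then size groups from the vehicle count, because the evidence behind the 5% figure is thin.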